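An Arabidopsis family that keeps nearly its full height after Verticillium infection may be full of fungus. Fast-developing families tend to be both less stunted and more colonised, so developmental speed probably makes them look resistant. Any indicator can mislead this way if it also follows a second trait.

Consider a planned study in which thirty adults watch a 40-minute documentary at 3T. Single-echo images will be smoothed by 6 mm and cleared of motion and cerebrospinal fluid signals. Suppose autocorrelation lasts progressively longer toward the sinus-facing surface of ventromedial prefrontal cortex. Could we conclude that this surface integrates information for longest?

Two things change along this gradient, the tissue and how well it is recorded, and an indicator that follows the second will flatter one end. Voxels correspond to plant families, decay time to retained height, and signal quality to developmental speed. The worst-recorded tissue could thus be declared the longest integrator.

The direction is known only from observation: voxels with low temporal signal-to-noise ratio (tSNR) can decay more slowly, possibly because artifacts near the sinuses fluctuate slowly. Not every laboratory finds this, so plot decay time against tSNR. Regress tSNR out, then seek the remaining gradient in an independent dataset, adjusted separately. If it recurs, claim reproducible structure beyond tSNR, but leave its neural origin open, because anatomical artifacts also replicate.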